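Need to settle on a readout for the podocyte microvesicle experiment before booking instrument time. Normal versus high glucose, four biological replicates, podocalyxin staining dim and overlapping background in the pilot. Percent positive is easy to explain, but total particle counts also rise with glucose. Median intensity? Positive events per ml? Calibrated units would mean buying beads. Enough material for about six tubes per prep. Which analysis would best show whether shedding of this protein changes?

I'll use podocalyxin-positive events per ml, normalised to viable cell number over a fixed collection time. Percent positive could stay flat or fall while shedding rises, and median intensity reflects signal per vesicle, which here is mostly background. Both can be secondary, alongside total counts.

Because the stain overlaps background, more particles will also mean more false positives. Antibodies can stain vesicles above isotype even without their target, so I'll use the same antibody on identically prepared microvesicles from confirmed podocalyxin-negative cells. I'll stain matched particle concentrations, fix one gate at about those negatives' 99.9th percentile, subtract their false-positive counts and correct for dilution. My six tubes will be unstained, isotype, two stained replicates, a further fourfold dilution to check swarming, and stained plus 0.1% Triton. The negative vesicles and the antibody-only and medium blanks cost no sample.

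Before booking, I'll titrate a spun PE or APC conjugate and check that podocyte vesicles consistently stain above several negative preps. Then I'll run everything in one session and compare the four pairs by paired t test on log counts, reporting fold change with its confidence interval. Calibration beads won't improve separation, so they can wait unless I need to compare sessions or publish a detection limit.

If the overlap persists, counts will capture only the brightest tail or nonspecific binding, and I'll switch to a podocalyxin ELISA or western on washed pellets from equal cell numbers. It's worth reserving an aliquot for that, plus cell lysate to distinguish increased shedding from increased expression.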